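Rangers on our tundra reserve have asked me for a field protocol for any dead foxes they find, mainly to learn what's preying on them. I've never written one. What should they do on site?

Have them photograph everything, swab any wounds and bring the whole carcass back. Foxes are readily scavenged, and the best evidence of a kill is bleeding around wounds under the skin, which needs a necropsy.

Tundra foxes can carry rabies, avian influenza and Echinococcus, so rangers need rabies vaccination, gloves, eye protection and an FFP3 or N95 mask. Any bite, scratch or saliva exposure needs thorough washing and urgent medical advice.

Give them a one-page form for ID, date, coordinates, weather, snow cover and missing parts. Before touching anything, they should photograph the scene, carcass and tracks with a scale, then search about 30 metres around for blood, chase marks, plucked fur, feathers and scat, bagging samples separately. A chase ending in blood suggests a kill, while scat or feathers on the ground only show a visit.

Next, with fresh gloves, they should take two swabs from each puncture area for predator DNA, keeping bites separate from chewed edges. Swabs go into labelled paper envelopes to dry, along with a separately packed unused control. If it's wet or the carcass is frozen, cover the wounds with clean paper and swab indoors.

Have them note whether the jaws are closed and tie a bag over the head, so the vet can check the mouth before skinning. A fox that bites an attacking eagle may retain feathers after its wounds are eaten. These need identifying, since foxes eat birds, and even eagle feathers only make a kill probable.

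Double-bag and tag even scraps, then chill if a vet can examine them within two days, or freeze at minus 20°C. Several deaths together, or an unmarked carcass, warrant calling the wildlife vet first.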